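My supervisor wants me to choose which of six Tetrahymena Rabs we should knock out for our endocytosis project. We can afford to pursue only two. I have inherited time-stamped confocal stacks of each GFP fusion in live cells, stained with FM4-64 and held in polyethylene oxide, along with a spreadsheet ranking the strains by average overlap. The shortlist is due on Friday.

That ranking could partly reflect slide age. Prolonged mounting, particularly in this polymer, encourages apparent multivesicular phagosomes that trap FM4-64 and could shift overlap either way. Before choosing, I will hide GFP, search every stack for large stained bodies enclosing vesicles, and recalculate using only cells with few or none, under one fixed rule. The bias has not been quantified, so I will compare scores and exclusions across times and strains. Strains left with too few cells need fresh mounts. Bodies appearing immediately in just one strain get reported as a possible phenotype.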